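When relating fMRI connectivity to traits or groups, it is natural to treat mean framewise displacement (FD) as a full summary of head motion. But overall magnitude accounts for only about half the variance across FD features. Spikiness, frequency content and autocorrelation form further dimensions, and five principal components capture nearly all the variance. This structure reproduces across Siemens Trio and Prisma scanners in distressed and healthy adults aged 18–25, with high movers retained and about 45 minutes of multiband task and rest data at a repetition time of 1.5 s.

The extra dimensions may reflect styles of movement, or partly breathing, but neither explanation is proven. It is less certain that they affect connectivity, although motion may still predict it when fewer than five components are removed.

Females tend to show relatively more high-frequency motion than males, and lower values on one of three Hurst estimates (temporal persistence), without a significant difference in mean FD. These differences are small and not firmly established. The features show no detectable overall link with depression, anxiety, impulsivity or reward measures in such young adults.

The following adjustment is workable, although it isn't established that it removes more bias than mean FD, and it could remove real trait variance.

1. From each run's FD trace, compute the mean, median, standard deviation, skewness, log maximum, and gamma-fit shape and log scale.
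2. Using a maximal overlap wavelet transform, add the fraction of variance at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. Add the three Hurst estimates from MATLAB's wfbmesti.
3. Average these twelve features across runs, standardize them, and run principal component analysis.
4. Enter about five component scores as group-level covariates.

Spectral and Hurst features are much less consistent from run to run than mean FD. Don't assume the same structure in short scans, children or older adults, or with other repetition times, respiration-filtered FD or high movers excluded.

To check your own result, test whether the features and components relate to your trait or group, and whether they predict connectivity beyond mean FD. Then fit your main effect with mean FD alone and with the components added, and report both. Mean FD is adequate when no extra association appears and the effect is stable, but don't dismiss motion as a confound just because your groups have similar mean FD.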